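Probe displacement is meant to measure binding to bacterial surface lipids: a compound frees a dye, and fluorescence rises. With soap-like compounds, however, high doses can lower the signal, probably because clusters of compound and lipid trap and dim the dye.

Nuclear magnetic resonance can mislead too. When a folded protein clumps, signals from its rigid core fade, leaving floppy segments that make it look unfolded. In both cases, crowding a sticky material hides the property being sought.

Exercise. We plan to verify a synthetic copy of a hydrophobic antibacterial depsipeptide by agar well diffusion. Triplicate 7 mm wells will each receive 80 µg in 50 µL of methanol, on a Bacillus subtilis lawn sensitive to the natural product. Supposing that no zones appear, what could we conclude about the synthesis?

Solution. Here too a water-shy substance is judged only when concentrated, where responses can fall. The peptide corresponds to the soap or protein, and the zone to the signal, so we might reject a correct synthesis.

We could conclude very little. Such a peptide can give its widest zone at a few micrograms and none at ten times that, instead of levelling off. The evidence is narrow and the cause unknown, so we cannot assume clumping. Test 0.05, 0.5, 5, 50 and 100 µg, each in 50 µL, alongside the natural product. Add twofold steps around the best dose, and find both ends of each active range before judging the copy.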